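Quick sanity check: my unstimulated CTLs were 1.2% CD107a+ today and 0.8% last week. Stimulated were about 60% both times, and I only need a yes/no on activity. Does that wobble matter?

No, that wobble doesn't matter. Backgrounds of 0.8% and 1.2% are both low and typical for unstimulated CTLs, and a difference that small can come from gate placement, counting noise or how recently the cells were fed. With about 60% responding both times, you have a clear, reproducible yes for degranulation.

Keep including an unstimulated control in each run and setting the gate the same way. I would only look into it if background climbed to around 5 to 10% or the stimulated response fell substantially. There is no need to repeat either run.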